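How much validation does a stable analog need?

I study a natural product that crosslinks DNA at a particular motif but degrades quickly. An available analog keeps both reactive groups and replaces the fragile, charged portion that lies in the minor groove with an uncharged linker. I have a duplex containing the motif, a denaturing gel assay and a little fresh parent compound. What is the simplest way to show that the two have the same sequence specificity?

Most people would test the known motif and raise the dose until a band appeared, but that assumes the motif is still the analog's best site. A recognition group can support binding there while excluding other sequences. Remove it, and formerly rejected sites may win outright, leaving the original barely reactive.

The essential step is therefore to include sequences the parent rejects. Use otherwise identical duplexes with one site apiece, changing central, reacting and flanking pairs one and two at a time. For an AT-rich motif, substitute GC. Run both compounds under matched conditions, each at an exposure that leaves its best substrate unsaturated. Divide crosslinked signal by crosslinked plus free-strand signal, then compare the order of the duplexes, since absolute yields reflect different effective doses.

Next, map adducts by heating, piperidine cleavage and a sequencing gel, which also reveals attachment to only one strand. Verify the intact mass, although it cannot distinguish isomers. Claim equivalence only when order and positions agree. Support for reversal is narrow, so let this panel decide your case.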